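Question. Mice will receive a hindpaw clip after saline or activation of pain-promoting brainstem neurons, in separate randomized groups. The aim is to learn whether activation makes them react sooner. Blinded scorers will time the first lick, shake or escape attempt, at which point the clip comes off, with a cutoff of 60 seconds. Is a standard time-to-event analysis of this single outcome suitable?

Model answer. Reducing a pinch response to one number calls for thought, because a scored behavior can lose time to an unscored one. Over a full minute, sensitized mice can lick less, probably because shaking displaces licking. This is why sustained tests should also time shaking and follow licking after removal.

Such displacement requires a rival behavior that takes up time without being counted. Here, whichever reaction comes first stops the clock. A mouse that shakes instead of licking registers its response at that moment, and no scoring period remains in which the two could compete.

The standard analysis is suitable. Enter one latency per mouse, censor nonresponders at 60 seconds, compare the groups with a log-rank test, and report whether activation hastens the first reaction, noting that an earlier escape attempt may reflect general arousal rather than a response to the clip.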